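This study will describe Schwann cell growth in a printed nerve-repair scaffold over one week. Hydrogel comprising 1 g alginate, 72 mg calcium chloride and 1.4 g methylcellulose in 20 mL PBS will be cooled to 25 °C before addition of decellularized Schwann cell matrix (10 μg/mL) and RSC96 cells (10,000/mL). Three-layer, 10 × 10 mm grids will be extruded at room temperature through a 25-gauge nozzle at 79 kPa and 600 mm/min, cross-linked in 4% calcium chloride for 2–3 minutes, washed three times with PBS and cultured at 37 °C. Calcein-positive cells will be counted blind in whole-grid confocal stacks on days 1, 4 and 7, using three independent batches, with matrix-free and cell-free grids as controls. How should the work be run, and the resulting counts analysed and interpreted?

A rise in calcein-positive cells per grid from day 1 to day 7, consistent across batches, will be read as net Schwann cell growth in the scaffold. A larger fold increase than in matrix-free grids will indicate a benefit from the matrix. Flat counts will indicate maintenance, and falling counts net loss.

Extrusion and cross-linking could kill some cells, but would have to kill most of them to undermine this reading. That is unlikely, because 79 kPa through a 25-gauge nozzle is within the ordinary bioprinting range, and the calcium bath, although concentrated at roughly 0.3–0.4 M, lasts only minutes and is washed out. Acute losses will also largely precede the day 1 baseline and affect both cell-containing formulations alike. The printing conditions can therefore stand.

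Assuming a few tens of microlitres of gel, each grid will start with roughly a few hundred cells, which suits whole-grid counting. Each batch will supply about three separate grids per condition and day, printed in alternating order. Staining and imaging settings will be fixed, cell-free grids will set the background threshold, and clusters will be resolved in three dimensions with a nuclear counterstain.

Grids will be averaged within each batch, giving three independent replicates. Log counts will be modelled against day, matrix and their interaction, with batch as a block. The report will show each batch's trajectory and the day 4 and day 7 fold changes with 95% intervals.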